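Flicking the wall switch in a scanner room may not end the radio noise from its lights, probably because their drivers remain energised. Weak deuterium images suffer either way, so an on-off comparison can wrongly clear the lighting. The proper reference is the circuit disconnected at the breaker.

Mouse geneticists have an unreliable switch of their own. A system meant to label basal mammary cells only during drug treatment can label neighbouring luminal cells in untreated pregnant animals, probably through leaky expression. The mechanisms are unrelated, but both measurements are sensitive enough to register something nominally shut down.

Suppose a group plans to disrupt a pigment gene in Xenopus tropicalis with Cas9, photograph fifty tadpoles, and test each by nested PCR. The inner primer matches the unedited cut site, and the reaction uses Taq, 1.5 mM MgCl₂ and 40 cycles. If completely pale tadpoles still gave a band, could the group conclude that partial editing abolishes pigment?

That inference needs a slight alteration to give no signal whatever, in a test built to enlarge faint ones. An indel under the primer is the switch, mismatched extension is the leak, and cycling makes it visible. The pale animals might have no unedited copies at all.

Taq can amplify small indels at 1.5 mM MgCl₂, so the band alone cannot decide. Findings differ among laboratories, notably on whether hotter annealing is an adequate fix, and this frog locus needs checking. Put wild type and cloned mutant alleles, including one-base indels, through an annealing gradient and a 0.75–1.5 mM magnesium series, concentrating on 0.8–1.0 mM. Find conditions where only wild type amplifies, then dilute it into mutant template to see whether about 1% remains detectable. Retest the pale tadpoles under those conditions before interpreting their bands.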